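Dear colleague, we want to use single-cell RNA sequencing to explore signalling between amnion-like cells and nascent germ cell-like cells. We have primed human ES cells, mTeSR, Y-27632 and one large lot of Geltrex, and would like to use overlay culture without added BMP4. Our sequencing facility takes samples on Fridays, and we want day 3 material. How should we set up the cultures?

You have fixed the harvest, but not the interval between seeding and the inducing step. It is easy to regard that as housekeeping. Yet in a culture that sorts out its lineages very early, it can determine which populations exist at all.

Your inducing step is the overlay, and you need two populations from it. If you leave it until 24 hours, you will get epiblast-like or amniotic cysts without germ cell-like cells, and pay to sequence a sample that lacks the recipients of the signal. Add it at about 2 hours and both partners appear. We don't yet understand the difference.

On Tuesday, coat the wells with 1% Geltrex for at least an hour at 37°C. Seed at 09:00, at 30,000 cells/cm² in mTeSR with 10 µM Y-27632. At 11:00, gently change to mTeSR with 4% Geltrex, mixed cold and still containing 10 µM Y-27632. On Wednesday at 09:00, replace this with overlay lacking the inhibitor, and repeat on Thursday. Germ cell-like cells will be only a few percent by Friday, so set up enough wells, and give every one its overlay on Tuesday morning.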